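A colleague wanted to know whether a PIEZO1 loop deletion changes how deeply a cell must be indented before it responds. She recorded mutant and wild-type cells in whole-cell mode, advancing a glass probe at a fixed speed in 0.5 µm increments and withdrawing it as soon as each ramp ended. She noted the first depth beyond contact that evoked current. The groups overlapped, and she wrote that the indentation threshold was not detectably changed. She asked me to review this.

Her analysis is appropriate. A normal-looking poking result becomes doubtful when someone holds the probe still and reads the current's decay as inactivation. The cell relaxes during the hold, and channels probably close because the force is fading. A mutant that inactivates poorly can then resemble wild type, so such negatives need pressure clamp. Reports differ on the size of this effect, and anyone measuring decay should check it by comparing both stimuli in their own cells.

Her protocol has no hold, however, and she measures when current first appears. Relaxation under a stationary probe cannot enter that measurement, and poking is a suitable way to obtain it.

She should carry on as planned. For each cell, she should subtract the probe position at contact from the position at the first response, using the same noise criterion throughout. She should then compare the groups with the cell as the unit and give the difference with a confidence interval. Her sentence about indentation threshold can stand without further experiments.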